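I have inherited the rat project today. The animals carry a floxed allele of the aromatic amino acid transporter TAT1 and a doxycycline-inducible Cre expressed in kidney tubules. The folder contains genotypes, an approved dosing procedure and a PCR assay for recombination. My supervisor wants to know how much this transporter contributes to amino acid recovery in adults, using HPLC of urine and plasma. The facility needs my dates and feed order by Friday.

Plan the collection for week five, include a high-protein group, and confirm that the protein has left the cortex. That will be my proposal.

It is tempting to collect once the gene has recombined and the drug has cleared. But deletion only stops the supply of new transporter. Unlike gut lining, tubule cells are not replaced every few days, and they can keep existing protein for weeks. If TAT1 is stable, something like two thirds could remain in cortex after a fortnight, with hardly any transcript left. I could then wrongly call it dispensable.

The starting schedule comes from mice, which receive 2 mg/mL doxycycline in 2% sucrose on days 0–10 and again on days 28–30. I will check that dose against our rat procedure and treat control littermates identically. Support is thin even in mice: five weeks is not a proven minimum, and the booster's own contribution is unknown.

So I need pilot kidneys at two, four and five weeks. I will blot membrane fractions of cortex and medulla separately, since faster medullary loss could flatter a pooled sample. Depletion is one minus the knockout-to-control ratio of loading-normalized signal. I want roughly 90% in cortex, which recovers most amino acids. Sections co-stained for B0AT1 will show whether proximal tubules have cleared.

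Even a depleted kidney may cope with ordinary feed through spare capacity. I will order isocaloric 18% and 40% casein diets and start both genotypes on them by day 28, matching induction age across groups. Days 32–34 are for metabolic cage habituation, with food available for 16 hours from lights-off. Urine follows on days 35–36, then plasma and kidneys.

I will run the entire urinary panel, since partner exchangers can be affected and plasma may stay normal. Finally, I will repeat the protein checks in these same rats and hold a later booking in case the pilot shows slower loss.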